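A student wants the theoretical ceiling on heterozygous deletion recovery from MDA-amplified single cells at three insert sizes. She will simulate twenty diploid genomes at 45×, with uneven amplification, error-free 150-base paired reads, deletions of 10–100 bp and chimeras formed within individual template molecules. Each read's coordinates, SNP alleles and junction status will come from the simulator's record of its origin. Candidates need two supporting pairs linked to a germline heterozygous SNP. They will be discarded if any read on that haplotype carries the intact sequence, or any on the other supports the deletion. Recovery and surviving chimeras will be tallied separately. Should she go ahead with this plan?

The harshest step is the veto, since a single contrary read discards a candidate. Could anything here produce such a read for a true deletion? In real data, an aligner can force a read ending just past a breakpoint onto the intact reference, and a sequencing error at a SNP can assign it to the wrong haplotype. Here the reads are error-free, and coordinates, alleles and junction status come from the simulator's record, so neither route exists.

What do the chimeras do besides supply false candidates? If they joined different homologues, they could attach intact sequence to the deleted haplotype's SNP allele and veto a real event. But they form within individual template molecules, so they retain their haplotype, and a molecule carrying the deletion has no intact copy to contribute.

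Uneven amplification also has a second effect. Besides starving some true deletions of support, it can multiply a chimera past the two-pair threshold while leaving the intact sequence on that haplotype unsampled. Some artefacts may therefore survive. That is a real property of the method, however, and tallying them separately keeps them from inflating recovery.

Does insert size change anything beyond the reach to a SNP? Longer inserts leave more unread sequence between mates, while short ones may overlap and sample the same bases twice. Both affect how often a pair captures a junction and a SNP together, which is part of the comparison she wants. Deletions too far from any heterozygous SNP will be lost, and that loss properly belongs in the ceiling.

Finally, using the simulator's record removes the difficulty of recognizing a deletion of up to 100 bases from a 150-base read. That would be optimistic for a forecast of practical performance, but she is asking what these calling rules could recover with perfect read interpretation under her amplification model. Adding alignment would answer a different question.

The idealizations suit her purpose, and the remaining losses are the ones she means to measure. She should go ahead as planned.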